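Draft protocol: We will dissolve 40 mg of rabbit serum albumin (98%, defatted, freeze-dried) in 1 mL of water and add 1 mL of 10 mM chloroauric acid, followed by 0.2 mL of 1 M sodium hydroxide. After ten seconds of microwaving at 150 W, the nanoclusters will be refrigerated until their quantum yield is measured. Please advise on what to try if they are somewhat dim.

Comments: The draft depends on one highly refined form of a natural material. Refining changes the accompanying substances, and some of a material's performance may belong to them. Pure lactoferrin, a milk protein, can inhibit yeast much less than dairy powder does, probably because it lacks the powder's active fragments.

Here the substances removed are fatty acids, and their absence could make rabbit albumin seem a poorer template than it is. In bovine albumin they modestly improve quantum yield, with six palmitic acids per defatted protein adding about a quarter, even after synthesis. Test whether rabbit albumin follows suit:

1. Dissolve palmitic acid in ethanol at 15 mg/mL.
2. Divide a fresh batch into four equal portions.
3. Add 0, 2.6, 5.2 and 15.5 µL, giving about 0, 1, 2 and 6 equivalents, and equalise the ethanol.
4. Compare yields at the same age, looking for a rise with dose.
5. If it appears, adopt the best dose, or buy ≥98% non-defatted albumin to use as supplied.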